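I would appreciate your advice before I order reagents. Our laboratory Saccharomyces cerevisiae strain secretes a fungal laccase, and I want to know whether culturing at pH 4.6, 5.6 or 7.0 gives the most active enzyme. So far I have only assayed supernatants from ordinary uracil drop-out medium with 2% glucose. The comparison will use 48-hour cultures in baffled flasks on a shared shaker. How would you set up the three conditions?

Change the nitrogen supply first. Ordinary ammonium medium sinks to around pH 3.4, which would erase your comparison. Pure urea nudges pH upward and can slow growth substantially, whereas a mixture grows normally and largely balances out.

Per liter, dissolve 1.7 g yeast nitrogen base lacking amino acids and ammonium sulfate, 20 g glucose, your drop-out mix, 2.5 g ammonium sulfate and 2.5 g urea. Include these volumes of 1 M Na₂HPO₄ and 1 M citric acid, respectively:

- For pH 4.6, use 9.4 and 5.3 mL.
- For pH 5.6, use 11.6 and 4.2 mL.
- For pH 7.0, use 16.5 and 1.8 mL.

Fine-tune with either stock and filter-sterilize. Keep all three this dilute, because merely doubling the neutral buffer brings a long lag that could masquerade as a pH effect.

Run a pilot beside unbuffered medium, comparing lag, growth rate and final density, and reading pH initially, midway and at harvest. Allow for a decline of up to half a unit. Secreted yields in this medium are untested, and citrate binds metals, so check that your copper-dependent laccase stays active.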